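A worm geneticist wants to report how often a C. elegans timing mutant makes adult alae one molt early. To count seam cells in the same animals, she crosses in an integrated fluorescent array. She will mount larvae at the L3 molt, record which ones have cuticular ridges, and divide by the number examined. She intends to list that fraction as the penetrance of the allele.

Every scored animal carries both mutation and array. If k of n show alae, k/n therefore estimates P(alae | mutation, array). She wants P(alae | mutation, no array). These are equal only if the array has no effect.

That assumption can fail badly. Nearly all unmarked lin-42 nulls make precocious alae, but multicopy scm::gfp almost abolishes them and mlt-10::gfp removes most. The equally hypodermal elt-5::his-24::mCherry spares them, so expression pattern cannot predict the effect.

Could a marked wild type reveal it? Write marked penetrance as p × r, where p is unmarked penetrance and r is the fraction retained. In wild type, p is zero, so the product is zero whatever r is. Only mutants can reveal r.

She must therefore score marked and unmarked mutants together by DIC, equally fed and staged, and compare both any-alae and complete-alae fractions using Fisher's exact test. About 20 per genotype expose gross suppression. If they differ, she should report the unmarked value.

Evidence covers only alae in one lin-42 null allele, so elsewhere r must be measured.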